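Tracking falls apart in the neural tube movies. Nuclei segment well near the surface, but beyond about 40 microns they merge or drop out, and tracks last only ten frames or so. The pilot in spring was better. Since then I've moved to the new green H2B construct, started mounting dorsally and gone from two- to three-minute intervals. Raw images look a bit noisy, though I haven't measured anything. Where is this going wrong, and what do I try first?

My best bet is too little signal at depth, with the longer interval making linking worse. Timing can't explain nuclei merging within a single frame, so fix the images first.

The new construct may be dimmer, and if the pilot used red, green will also scatter more. Pick brighter embryos, or raise exposure and ramp laser power with depth. Dorsal mounting is the next suspect, since it may put your cells under more tissue or agarose, or stack nuclei along the poorly resolved z axis. Keep the tissue close to the objective, use water or silicone immersion, and take z steps of about 1 micron.

To separate these, take single stacks of one embryo mounted dorsally and then the spring way, plus the old label if available, all at the pilot settings. Compare nuclear contrast against background noise at 20, 40 and 60 microns. If remounting restores it, switch back. If both views are worse than the pilot, suspect the construct, and check laser output with a test slide.

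Return to two minutes or less, because nuclei move quickly around mitosis. Dropping alternate frames from the pilot will show how sensitive your tracker is to timing.

For existing movies, try denoising, retraining the segmentation on deep nuclei and allowing two-frame gaps. If depth remains limiting, use a red H2B or two-photon imaging.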